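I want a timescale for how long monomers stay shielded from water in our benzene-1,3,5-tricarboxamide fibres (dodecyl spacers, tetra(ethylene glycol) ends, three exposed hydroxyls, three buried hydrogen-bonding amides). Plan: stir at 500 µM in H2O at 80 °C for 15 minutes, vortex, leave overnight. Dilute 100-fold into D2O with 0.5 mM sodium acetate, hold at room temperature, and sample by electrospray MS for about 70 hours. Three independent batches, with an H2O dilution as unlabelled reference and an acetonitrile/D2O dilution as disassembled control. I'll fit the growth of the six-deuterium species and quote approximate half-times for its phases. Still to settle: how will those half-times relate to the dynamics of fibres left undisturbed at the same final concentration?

Let's follow one monomer. It is heated, settles into a fibre overnight, and suddenly finds itself at 5 µM in D2O. Its hydroxyls exchange almost immediately, while its amides wait until it leaves the stack or water reaches them. Once they are exposed near neutral pH, exchange should take roughly seconds to minutes, so phases lasting hours report loss of shielding.

Does dilution dissolve its fibre? We would need the free monomer concentration at equilibrium to approach 5 µM. Three dodecyl spacers should hold it well below that, so we expect a small release while most fibres persist. Departure from a surviving fibre depends mainly on a monomer's neighbours, which dilution has barely changed. Slow labelling beside a promptly labelled acetonitrile control would support this.

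Next, its neighbours gradually acquire deuterium. Could that tighten the stack? Doubling a residence time takes about 1.7 kJ/mol of extra barrier, whereas deuterating amide hydrogen bonds usually changes their energies by much less, and hydrophobic packing supplies much of the cohesion here. The surrounding D2O probably matters more, being about a quarter more viscous and slightly favouring hydrophobic association. We might expect some slowing, but hardly minutes turning into days. Our monomer then leaves its fibre in the spray, with too little time in liquid for much further amide exchange.

So we can take the half-times as approximate shielding times for undisturbed fibres at 5 µM, quoted as measured in D2O at room temperature. The first few minutes are the least reliable because they include mixing and readjustment. Since water can also enter a fibre, these times need not equal those for monomers moving between fibres.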